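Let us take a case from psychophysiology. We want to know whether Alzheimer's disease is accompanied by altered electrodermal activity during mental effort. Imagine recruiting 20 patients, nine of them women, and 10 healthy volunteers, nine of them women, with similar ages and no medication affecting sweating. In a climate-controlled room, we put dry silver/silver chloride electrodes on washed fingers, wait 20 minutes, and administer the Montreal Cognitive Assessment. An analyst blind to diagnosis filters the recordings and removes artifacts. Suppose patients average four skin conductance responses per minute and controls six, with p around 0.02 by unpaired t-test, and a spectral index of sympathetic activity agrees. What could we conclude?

I start where the signal does, with sympathetic drive, which passes through the sweat glands and skin before becoming a count. Sex could affect that chain, and the groups are 45% and 90% women. For that 45-point imbalance to produce a gap of two responses per minute, women would have to exceed men by about 4.4. The p value implies a standard deviation near two, so this would be a sex difference of about two standard deviations. Electrodermal sex differences are generally modest and inconsistent in direction. Even a rough allowance of one response per minute would explain less than a quarter of the gap.

Next I wonder whether responses get lost at the skin, since dry electrodes need some moisture and small deflections can fall below threshold. A third of the patients' responses would have to vanish selectively. With similar ages, identical washing, a controlled climate and 20 minutes of settling, poor contact on that scale seems unlikely. The spectral index supports the counting, although it comes from the same trace and cannot independently check the electrodes.

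I would conclude that Alzheimer's disease is accompanied in this sample by lower electrodermal activity during cognitive testing, by about two responses per minute, or one third, with a rough 95% interval of 0.3 to 3.7. Comparing the nine women in each group is a useful check, and I would expect the same direction with less precision. The result does not establish whether the reduction arises in autonomic pathways or in how patients engage with the task.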